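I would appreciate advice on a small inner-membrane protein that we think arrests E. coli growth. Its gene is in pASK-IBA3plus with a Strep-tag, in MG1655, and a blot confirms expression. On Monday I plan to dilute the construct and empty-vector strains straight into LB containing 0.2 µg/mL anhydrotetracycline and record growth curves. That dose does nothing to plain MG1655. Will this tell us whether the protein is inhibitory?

Change one thing: withhold the inducer until OD600 0.5. Plain MG1655 cannot tell you how vector-bearing cells will respond. Induced from the outset, even your empty-vector strain may grow poorly enough to conceal the protein's effect.

At 0.5, halve three independent cultures of each strain and add inducer or solvent. Two hours later, subtract uninduced doublings from induced doublings. A more negative difference for your construct indicates inhibition. The evidence for this density is slim, so if the empty-vector halves diverge, induce later or use less, and repeat your blot.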